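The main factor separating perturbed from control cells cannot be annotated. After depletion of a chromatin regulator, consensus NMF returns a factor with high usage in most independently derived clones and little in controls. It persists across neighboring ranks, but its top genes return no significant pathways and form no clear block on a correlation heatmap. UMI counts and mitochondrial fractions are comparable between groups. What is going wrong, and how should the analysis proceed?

Probably nothing is failing, and the factor is an axis of transcriptional variability. Losing a chromatin regulator can let different cells express different subsets of normally silent genes. NMF can collect these into one stable factor even though the cells barely resemble each other. How widely this holds across regulators is uncertain, so test it.

The next possibility is a real, coordinated program that is unannotated or too sparsely detected to show correlations. Less likely is a difference in batch, ambient RNA or vector exposure, which matched UMI counts don't exclude.

1. Plot the top 50 to 100 genes as detection rates per clone. A patchwork suggests clone-specific derepression, whereas the same genes in every clone suggests shared targets. Check whether they are nearly silent in controls.
2. Test for coordination using each factor's top 20 genes and top 5% of cells with nonzero normalized usage. Sample up to 100 cells 200 times, computing median cell-cell and gene-gene correlations. A variability axis scores below coherent programs, and its genes stay weakly correlated in every usage bin. Scores from random halves of the gene list can reveal sparse coordination, compared against counts shuffled within clone and depth bins.
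3. At matched depth and cell cycle phase, compare normally silent genes detected per cell, mean-adjusted gene variance, and dispersion (median distance to the clone centroid in 30 PCs, for clones with at least 20 cells). Correlate dispersion with median usage across clones, then within perturbed clones alone.
4. Permute each gene across cells and refit NMF at the same rank, 30 times. Look for lower cell-cell similarity and a stronger dispersion correlation than these null factors give.
5. Annotate by chromatin and position, using H3K27me3, H3K9me3, bivalent promoters, lamina domains and the regulator's binding sites against an expression-matched background. Contiguous runs of genes suggest domain opening or copy number change. If you have single-cell ATAC, clone-level correlation with peak entropy, specific to this factor, gives independent support.
6. Check whether usage follows lane or preparation, and whether the genes are prominent in empty droplets. If so, remove ambient RNA with CellBender or SoupX and refit. Controls should have had the same vector and selection.

If the tests agree, stop tuning the rank and report a variability axis whose cells share no single state. Judge replication by these properties, since the genes can differ between cell lines. If counts are too sparse to decide, leave it unresolved and use deep bulk RNA-seq per clone and RNA FISH for a few genes, with a rescue to establish specificity.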